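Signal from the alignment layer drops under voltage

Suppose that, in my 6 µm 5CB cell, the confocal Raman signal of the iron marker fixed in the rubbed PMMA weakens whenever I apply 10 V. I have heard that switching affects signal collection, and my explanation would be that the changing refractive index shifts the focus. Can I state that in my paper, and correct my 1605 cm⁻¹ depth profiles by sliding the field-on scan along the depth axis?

You can offer it as a likely explanation, but you cannot state it as the cause or base a correction on it. Switching does change the collected signal in this cell: even an immobilised, polarisation-insensitive marker dims. The change also accounts for most of the gap between raw off/on ratios at the PMMA and towards the bare electrode. What remains unproven is the mechanism. The focal volume may move or become distorted, and transmission may fall too. Sliding a scan would correct neither distortion nor lost transmission.

Write instead: "Switching reduces the collected marker signal, possibly because the change in refractive index displaces or distorts the focal volume."

The working correction does not require you to settle this. Divide the 1605 cm⁻¹ intensity S by the 625 cm⁻¹ intensity N from the same spectrum, which cancels losses common to both, and calculate R = (S_off/N_off)/(S_on/N_on). Drop the sliding correction, compare R at resolved depths within the 5CB, and report different reorientation only where a gap remains above the noise.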